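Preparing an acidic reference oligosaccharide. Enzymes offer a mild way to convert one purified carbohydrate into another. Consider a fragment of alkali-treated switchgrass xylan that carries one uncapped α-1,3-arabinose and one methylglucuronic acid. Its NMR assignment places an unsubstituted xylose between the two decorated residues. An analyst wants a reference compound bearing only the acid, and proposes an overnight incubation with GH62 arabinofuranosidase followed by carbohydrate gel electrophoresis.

The proposal is sound. Matching an enzyme to a linkage becomes unreliable when decorations occupy consecutive xyloses. An arabinose directly beside a xylose bearing glucuronic acid or another arabinose can survive prolonged GH62 treatment, and GH51 is then the enzyme to try. In this fragment, a bare xylose separates the decorations. The arabinose has no substituted neighbour and no cap, so GH62 should release it.

Set up the digest in the enzyme's recommended buffer, together with a tube lacking enzyme. The next day, label a little of each and run them in adjacent lanes. Look for replacement of the starting band by a single new band. The product retains its acid, so it should not be expected to match the linear backbone standard. Purify it and confirm the loss of one pentose, 132 Da, by mass spectrometry.

Evidence on the spacing that GH62 enzymes need is limited, and reports are mixed. Check a small portion with your enzyme before committing the whole stock.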